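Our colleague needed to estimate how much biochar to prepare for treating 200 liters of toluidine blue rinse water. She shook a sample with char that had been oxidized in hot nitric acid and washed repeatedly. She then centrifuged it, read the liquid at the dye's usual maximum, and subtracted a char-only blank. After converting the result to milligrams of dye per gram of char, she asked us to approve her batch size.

The batch size should wait, because her uptake figure may be too high. Even washed, such char can release fragments that apparently bind dissolved dye, moving its band roughly 35 nm toward longer wavelengths. Dye still in the water then counts as removed. Her blank corrects only the fragments' own color.

She should scan the treated liquid, subtract the blank's spectrum, and compare peak position and shape with dye alone. Known dye additions to solid-free char extract should also read like ordinary standards. If either check fails, she needs a separately validated uptake measurement before scaling up.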